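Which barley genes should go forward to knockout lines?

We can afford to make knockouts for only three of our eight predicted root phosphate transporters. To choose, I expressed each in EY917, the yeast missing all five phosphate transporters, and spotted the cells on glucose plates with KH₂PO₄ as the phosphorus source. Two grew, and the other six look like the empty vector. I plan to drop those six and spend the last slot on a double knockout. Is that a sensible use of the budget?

Best answer: On your plates, a colony appears only if the barley protein can supply all the phosphorus the cell needs. A weak transporter may therefore look just like an inactive one, so retest the six before dropping them.

Glycerol-3-phosphate (G3P) sustains this strain, allowing a small amount of phosphate uptake to show as extra growth. Pregrow in selective medium with 1 mM G3P, wash, and starve of phosphorus for four hours. Spot tenfold dilutions on glucose plates containing 0, 0.1, 1 and 10 mM KH₂PO₄, each poured with and without 1 mM G3P. Include empty vector, a known transporter and wild type throughout. At 28°C, read the G3P plates at about three days and the others for up to six.

The empty vector will grow on G3P too. Keep any gene that beats it on the same plate in a phosphate-dependent way, and confirm with radiolabeled phosphate uptake. The supplement has been tried on few proteins, and activity in yeast does not establish a role in barley, so weigh root expression as well.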